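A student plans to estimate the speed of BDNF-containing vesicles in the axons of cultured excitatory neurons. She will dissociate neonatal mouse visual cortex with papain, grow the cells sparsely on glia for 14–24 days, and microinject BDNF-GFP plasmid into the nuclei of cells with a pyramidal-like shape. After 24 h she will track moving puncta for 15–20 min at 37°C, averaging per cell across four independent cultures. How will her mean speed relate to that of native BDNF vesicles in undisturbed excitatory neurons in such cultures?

My first question is whether she is really measuring excitatory cells, since shape is an imperfect guide in culture. Inhibitory neurons make up roughly a fifth of cortical neurons, and choosing pyramidal-like cells should lower that share. If a tenth of her cells were inhibitory and their vesicles moved 30% faster or slower, her mean would shift by only about 3%. Both cell types use much the same transport machinery, so I can't see this changing the answer.

Then I wonder about the injection and the tag. GFP sits inside the vesicle, away from the motors on its outer surface, and the extra cargo adds negligible drag. Overexpression is more likely to change vesicle number and loading than speed. Jamming or injury could slow transport, but a day's recovery should be enough for cells that survive with smooth, healthy axons, and 37°C keeps the motors at their normal rate.

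I therefore expect her mean to be close to that of moving native BDNF vesicles in such cultures, roughly 1 μm/s, with no large systematic bias. She should report the two directions separately and state how she treated pauses, because her figure describes moving puncta rather than the whole vesicle population.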